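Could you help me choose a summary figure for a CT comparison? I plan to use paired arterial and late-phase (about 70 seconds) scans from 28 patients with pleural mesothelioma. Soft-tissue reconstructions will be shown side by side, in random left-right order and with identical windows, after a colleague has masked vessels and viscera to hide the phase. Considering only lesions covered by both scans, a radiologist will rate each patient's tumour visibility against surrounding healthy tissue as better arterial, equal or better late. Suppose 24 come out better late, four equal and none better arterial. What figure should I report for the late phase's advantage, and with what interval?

Each patient contributes one paired, ordered judgement, so the natural summary is the proportion of patients in whom the late phase is preferred. The ratings tell you how often it is better, without measuring by how much. Keep the four ties in the denominator, since dropping them would give 100% and overstate how often patients benefit.

With one radiologist, you might wonder whether the result reflects that person's experience. However, the same reader judges both images, with the phase hidden, the sides randomised and the windows identical. Experience could alter how readily a slight difference is called equal, moving a few patients into or out of the ties, but it is very unlikely to create or reverse a split of 24 to none.

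The proportion is 24/28, or 85.7%. With a small sample and a value near the upper limit, use a Wilson interval, because the simple normal approximation performs poorly there. If you also want a significance test, an exact two-sided sign test on the 24 untied patients gives a p value of about 1 in 8 million.

I would report that the radiologist rated tumour visibility better in the late phase in **24 of 28 patients (86%; 95% Wilson confidence interval 69–94%)**, equal in four and better in the arterial phase in none.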